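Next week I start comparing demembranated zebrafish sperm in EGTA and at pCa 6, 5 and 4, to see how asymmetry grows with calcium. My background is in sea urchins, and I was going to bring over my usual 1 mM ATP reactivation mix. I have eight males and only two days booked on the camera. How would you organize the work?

Spend the first morning choosing ATP at pCa 4, because your sea urchin mix could leave the top of the calcium series motionless. Zebrafish axonemes beat faster as ATP rises, but fewer reactivate, and high calcium can bring that fraction to zero by 150–200 µM. Checking only in EGTA would hide this.

Set up eight conditions: 50, 100, 150 and 200 µM ATP, each in EGTA and at pCa 4. Put 50 µM ADP in all of them to reduce scatter in frequency. Keep extracted sperm on ice and replace them hourly. Tally moving cells independently of beat rate, since the reported limit has little evidence behind it and your buffer may shift it.

Carry the concentration with the most regular beaters at pCa 4 through the entire series. Expect something near 50 µM, and accept the slow beat.

Use the remaining time to film head-tethered cells at around 100 frames per second. Pool tangent angles from at least five frames over one cycle, fit θ(s) = κs + b along the arc length, and present |κ| and fraction beating at each calcium level.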